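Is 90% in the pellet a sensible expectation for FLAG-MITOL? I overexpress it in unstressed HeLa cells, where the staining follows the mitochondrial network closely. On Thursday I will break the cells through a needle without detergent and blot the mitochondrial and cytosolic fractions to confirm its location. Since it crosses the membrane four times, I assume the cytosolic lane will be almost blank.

Best answer: Don't count on it. Tagged MITOL can detach substantially during fractionation, so expect signal in both lanes, with no fixed ratio. That would not establish a cytosolic pool in living cells. Continued extraction by p97/VCP is a possible cause. Put 10 µM NMS-873, a p97 inhibitor, in your cold lysis buffer only. After removing nuclei, spin at 3,000 × g and then 100,000 × g, and blot both pellets and the final supernatant. The drug's contribution apart from the spins has not been demonstrated, so run a matched vehicle sample.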